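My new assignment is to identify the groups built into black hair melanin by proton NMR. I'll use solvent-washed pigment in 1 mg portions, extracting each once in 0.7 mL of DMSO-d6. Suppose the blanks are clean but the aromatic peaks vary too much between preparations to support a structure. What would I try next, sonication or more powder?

Either would still equate being recovered with being built in. Isolation leaves variable amounts of adhering matter, which then looks like variation in the structure. Photosynthesis researchers see this when unequal leftovers of loose carotenoid make two protein complexes appear to contain different pigments. My aromatics might likewise be hair residues, which I'd be wrongly writing into melanin.

That's a suspicion for hair, but neuromelanin's first extract does carry removable mimics, including a peak at 7.2 ppm. So I'll return to the same pellets for two or three fresh extractions, each stirred very slowly for 48 hours without sonication. Expecting weak solutions, I'll use water suppression and about 8,000 scans, then measure diffusion. Only lasting, slowly diffusing signals will go forward for assignment.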